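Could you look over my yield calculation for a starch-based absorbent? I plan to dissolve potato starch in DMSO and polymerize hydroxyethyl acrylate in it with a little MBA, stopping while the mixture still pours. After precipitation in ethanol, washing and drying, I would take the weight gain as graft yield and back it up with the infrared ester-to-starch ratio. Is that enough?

Check first for free gel, which would add both weight and ester signal. In cellulose/DMAc/LiCl, DMAEMA and MBA can form particles that withstand washing and greatly inflate apparent grafting. Your system may or may not do likewise.

Halve a sample and precipitate one portion directly. Dilute the other with DMSO, centrifuge and filter it, then precipitate. Wash and dry both identically. Matching infrared ratios and a filtrate free of particles under dark-field microscopy let you keep your workup. If separation lowers the ratio sharply, separate every batch, reporting any starch-containing pellet as well.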